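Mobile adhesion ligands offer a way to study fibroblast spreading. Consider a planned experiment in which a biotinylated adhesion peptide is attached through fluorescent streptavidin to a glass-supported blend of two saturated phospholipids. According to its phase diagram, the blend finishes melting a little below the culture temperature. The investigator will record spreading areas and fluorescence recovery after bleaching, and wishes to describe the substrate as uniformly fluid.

A substrate must be characterized in its finished state, at the culture temperature. A phase diagram omits the bound protein, and complete recovery shows mobility without proving a single phase.

For example, neutravidin on 70:30 DMPC/DPPC at 37°C recovers fully on glass, although it diffuses roughly 15% more slowly than on fully fluid lipid. On a wafer, coupling also produces unidentified nanoscale features, though the imaging is sparse. Other blends and linkers need their own check, as follows.

1. Prepare the blend, neighbouring compositions and a fully fluid reference, keeping support and anchor fraction constant.
2. Attach the protein and verify comparable loading by fluorescence.
3. Bleach replicates, and plot both diffusion coefficient and mobile fraction against composition to locate the plateau that matches the reference.
4. To assess uniformity, use atomic force microscopy before and after attachment.

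Where either measure lies below the reference beyond replicate scatter, report the deficit or choose a blend well within the plateau. Where both agree, state that mobility is comparable, reserving "uniform" for coated surfaces that image as such.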